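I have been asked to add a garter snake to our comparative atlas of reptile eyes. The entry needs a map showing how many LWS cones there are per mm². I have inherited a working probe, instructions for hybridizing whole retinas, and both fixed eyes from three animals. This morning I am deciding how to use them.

I should keep one retina per snake unhybridized for counting, and use its partner to learn which cone shapes carry LWS. Counting the label itself could give low numbers and false peaks, because processing may pull photoreceptors off. If LWS consistently marks recognizable types across intact regions, I will count those types in the unhybridized retina and divide by frame area. The evidence is slim and comes from fish, so I will compare both eyes regionally. If shape cannot distinguish positive cones, I must map the label and report probable underestimates.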